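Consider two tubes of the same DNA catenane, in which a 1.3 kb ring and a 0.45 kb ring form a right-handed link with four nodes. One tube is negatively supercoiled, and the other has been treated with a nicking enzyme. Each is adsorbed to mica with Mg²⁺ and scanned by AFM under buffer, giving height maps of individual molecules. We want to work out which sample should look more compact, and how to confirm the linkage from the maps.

Most people would reason that supercoiling makes plectonemes, so the supercoiled sample must be more compact. That describes DNA in solution, whereas these maps record DNA after flattening.

Start from ΔLk = ΔTw + Wr. Closure fixes the sum, but adsorption can move the deficit from writhe into twist. With Mg²⁺, expect most plectonemic crossings to vanish. Measure the loss by counting crossings on nicked and supercoiled unlinked plasmids in your buffer. Ni²⁺ retains more writhe, while Mg²⁺ separates crossings better.

Now add the link, whose right-handed winding induces positive writhe in the larger ring. A nicked ring can swivel, so it readily forms a positive loop with the small ring around it. In a closed ring, ΔTw = ΔLk − Wr, so positive writhe would underwind already underwound DNA still further, and the loop is disfavored. It follows that, if few plectonemes survive, the nicked sample should be more clustered, and the supercoiled one more open without being relaxed.

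Because nearby crossings merge under the tip, shape must be scored apart from topology. Count crossing regions and their branches, and assign open, taut, bow-tie, clustered or unclassified before dropping untraceable molecules.

Linkage can be read where crossings are separate. Use 0.5–1 nm pixels and require contour lengths within about 7% of expectation. Profile both duplexes through each crossing. The one with the greater full width at half maximum lies on top. Similar widths are ambiguous, so define reliability as 1 − (smaller width / larger width) and distrust values below about 0.26, recalibrating on hand-labeled crossings. With accuracy p per crossing, all four are right with probability about p⁴, so test whether flipping the weakest changes the topology.

This mechanism is plausible but not independently confirmed, and the reversal is known for one geometry. Do not assume it for left-handed links, much larger rings or stickier surfaces.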